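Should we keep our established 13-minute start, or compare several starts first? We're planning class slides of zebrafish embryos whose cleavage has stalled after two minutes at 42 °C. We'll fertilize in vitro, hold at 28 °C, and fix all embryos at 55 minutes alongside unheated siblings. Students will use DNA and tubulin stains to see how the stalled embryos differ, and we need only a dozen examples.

Best answer: Mixed ages would be most people's worry, but in vitro fertilization gives you a synchronized batch.

You are taking an inherited treatment time and judging it by an immediate effect. That can mislead whenever the treated material must thrive afterwards, since an early sign of success doesn't certify later health. Your embryos may well suffer that hidden damage. However, all will be fixed within the hour, and their prospects can't change whether your slides show a stall.

Someone raising these fish should start at about 18 minutes, in the short interval between pronuclear fusion and mitosis, when heat is best tolerated for reasons unknown. That advantage concerns subsequent development. A 13-minute shock already blocks centrosome duplication and delays cleavage, which is all you want to show. Keep your established start and make the slides.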